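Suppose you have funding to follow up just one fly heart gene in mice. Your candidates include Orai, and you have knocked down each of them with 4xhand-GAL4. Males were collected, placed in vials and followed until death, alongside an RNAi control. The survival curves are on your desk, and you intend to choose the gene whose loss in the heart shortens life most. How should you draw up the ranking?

Rank the genes using flies whose wings have been removed. On the day of eclosion, cut both wings off every knockdown fly and every control, with equal anesthesia, however healthy the wings look. Score each gene as the wingless control median lifespan minus the wingless knockdown median. Then test your leaders with tinC-GAL4, which leaves wings unharmed, and look for similar deficits.

Why won't your existing curves do? The hand gene is also active in the wing hearts, little pumps that move hemolymph through the wings. That is probably why Orai or Stim knockdown with this driver produces blistered, torn wings, which may stick to food or vial walls. Your controls have sound wings, so subtracting their lifespan cannot cancel that hazard. Orai can look about two and a half times as costly as it should, and overtake a better candidate.

Please don't just divide by that number. It rests on little evidence and may differ between genes. Keep winged siblings alongside, and see for yourself how far each deficit shrinks.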